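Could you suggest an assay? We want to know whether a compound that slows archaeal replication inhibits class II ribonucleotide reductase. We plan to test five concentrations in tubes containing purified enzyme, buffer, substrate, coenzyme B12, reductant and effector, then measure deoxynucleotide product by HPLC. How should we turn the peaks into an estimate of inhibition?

Reading synthesis from a product's level can mislead when the treatment also slows its removal. In cells, blocked replication with a working reductase can raise dNTPs, while death or rising NTPs can make them look depleted. Labs get mixed results there, so any later claim about cellular pools would need checking per intact cell.

Those effects require something that consumes the product, or cells that can leak or change their contents. Your tubes have neither, so the product that appears is the product that was made.

Use the ordinary assay. Convert peaks to amounts with a standard curve, take initial rates from the linear part of each time course, and plot them as percentages of the solvent control.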